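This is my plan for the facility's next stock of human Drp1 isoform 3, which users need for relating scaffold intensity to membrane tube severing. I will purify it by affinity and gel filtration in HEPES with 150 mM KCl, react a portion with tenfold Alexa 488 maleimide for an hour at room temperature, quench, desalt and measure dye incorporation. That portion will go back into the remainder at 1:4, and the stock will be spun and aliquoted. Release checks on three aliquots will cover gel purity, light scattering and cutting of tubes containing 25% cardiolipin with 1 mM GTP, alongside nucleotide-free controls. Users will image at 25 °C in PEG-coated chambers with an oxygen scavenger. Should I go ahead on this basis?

My users will see only the labelled molecules, while severing can be carried out by everything in the tube. At 1:4, about four fifths of the stock will never have met the dye. That majority could probably cut cardiolipin tubes even if the labelled portion were inert, so the stock could pass my release assay with a faulty reporter.

That is a credible risk with this chemistry, though results on whether it harms Drp1 differ between labs. Drp1 has several native cysteines, and tenfold maleimide for an hour supplies enough dye to modify more than one per chain, possibly impairing assembly or GTP hydrolysis. I cannot tell in advance whether it will, and dye incorporation gives only an average. If labelled molecules join scaffolds poorly, intensity will understate scaffold size. If they join but work poorly, users may overestimate how much Drp1 a cut requires. Either defect should be plain with fully labelled material and increasingly hidden as I dilute it.

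The other concerns are reasonably covered. Desalting should remove most free dye, and the spin and light scattering address aggregates, though a soluble, inactive protein would pass both. Nucleotide-free controls will expose tubes breaking through handling or illumination. PEG should limit protein loss to the glass, and the scavenger should limit bleaching. Working at 25 °C will affect rates without undermining comparisons made at that temperature.

I will go ahead with the purification but hold off blending until I have compared the labelled portion alone with unlabelled protein from the same preparation. I will use the existing cutting assay at matched concentrations, including one low enough that unlabelled protein cuts only some of the tubes, so that excess enzyme cannot hide a deficit. If cutting rates are comparable, I will mix and release as planned. If the labelled portion lags, I will label a fresh portion with less dye for less time, aiming for about one dye per chain or fewer, and require it to pass the same comparison.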